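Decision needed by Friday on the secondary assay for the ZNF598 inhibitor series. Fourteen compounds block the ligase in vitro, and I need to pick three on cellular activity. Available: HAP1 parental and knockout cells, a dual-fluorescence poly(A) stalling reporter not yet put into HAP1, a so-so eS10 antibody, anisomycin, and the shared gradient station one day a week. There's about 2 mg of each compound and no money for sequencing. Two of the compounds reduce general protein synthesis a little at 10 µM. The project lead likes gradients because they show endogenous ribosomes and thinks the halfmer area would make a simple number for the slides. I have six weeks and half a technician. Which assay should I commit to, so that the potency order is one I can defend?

Commit to the poly(A) reporter, read by flow cytometry. It gives full dose responses from little compound, with the knockout defining complete inhibition. Halfmer area would be misleading, because anisomycin can produce halfmers even without ZNF598, so a complete inhibitor could look inactive. Six gradient days also couldn't support fourteen replicated curves.

1. In weeks one and two, make stable pools of parental and ZNF598 knockout cells with the stalling reporter and a matched no-stall control. Check that the insert is intact, and use lentivirus only if your construct tolerates packaging. Gate consistently on size, since HAP1 cultures drift towards diploidy.

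2. In week three, establish the window using the downstream to upstream fluorescence ratio. Look for a severalfold increase in the knockout and a Z′ around 0.5 or better. Compare 24 and 48 hours with a strong compound, since existing fluorescent protein slows the response.

3. In weeks four and five, run eight threefold dilutions from 30 µM in 96-well plates, in duplicate on three separate days, with DMSO constant at 0.3% or less. Your 2 mg should make roughly 400 to 500 µL of 10 mM stock, which is ample. Include the knockout, the no-stall control and reporter-free cells to catch off-target effects and compound fluorescence.

4. Rank by EC50 with confidence intervals, alongside the maximum effect as a percentage of the knockout. Treat unresolved differences as ties, and break them on toxicity and solubility.

5. In week six, confirm the best three or four by loss of anisomycin-induced eS10 ubiquitination, with NEM in the lysis buffer. A mediocre antibody may suffice if the band clearly disappears in the knockout.

Watch the two translation inhibitors, because lower ribosome loading reduces collisions and can mimic ZNF598 inhibition. Count their activity only at doses that leave puromycin incorporation unchanged.

If stable pools aren't ready by week three, use transient transfection, in HEK293T if necessary. For the project lead, run gradients on the finalists with and without 500 nM anisomycin. An inhibitor should blunt the shift from polysomes into both 60S and 80S, so show all three as changes from matched unstressed samples. This readout may not carry over to HAP1 or acute inhibition, so check first that parental and knockout separate clearly, and keep it as supporting evidence.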